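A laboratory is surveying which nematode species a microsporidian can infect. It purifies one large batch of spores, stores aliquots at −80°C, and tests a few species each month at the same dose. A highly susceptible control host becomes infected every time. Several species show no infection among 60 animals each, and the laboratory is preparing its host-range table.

**Question 1. Which results can go into the table now?**

The positives can, because an observed infection demonstrates susceptibility whatever the history of the spores. The negatives must wait. Frozen storage can leave a preparation able to infect a permissive host but unable to infect a marginal one. The control could therefore pass every month while the survey missed real hosts. Scoring more animals with the same stock would not remove that doubt.

**Question 2. How should the remaining species be tested?**

They need spores plated on the day of purification, without freezing. Maintain the parasite in live cultures and schedule larvae for that day. Purify, filter away worms and eggs, count, and plate, holding the spores only briefly on ice.

Share each preparation across all species at equal doses, including a permissive host, and run spore-free controls. Test at least two strains of each species and include a higher dose. Look for meronts and spores at about 72 hours at 23°C, then revisit negatives at 120 hours. Spread the work over perhaps three replicate rounds with a new preparation for each. Any staggered group needs its own purification and controls. Write down spore age, storage history, and the numbers infected and examined.

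**Question 3. What can the laboratory then conclude about the hosts and its frozen stock?**

A species infected only by fresh spores is weakly susceptible. One that stays negative is reported as having no infection detected under the stated conditions. The 95% upper bound is about 3/n, or 5% for 60 animals, and applies only to that inoculum.

The storage effect has little evidence behind it. Its speed is unknown, as is whether freezing or ageing causes it. To validate frozen stock, test one preparation fresh and after the intended storage period with identical doses and strains. Include the least susceptible host that fresh spores infect, and use it as the sensitivity control thereafter. Frozen aliquots remain suitable for routine infections of permissive hosts.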